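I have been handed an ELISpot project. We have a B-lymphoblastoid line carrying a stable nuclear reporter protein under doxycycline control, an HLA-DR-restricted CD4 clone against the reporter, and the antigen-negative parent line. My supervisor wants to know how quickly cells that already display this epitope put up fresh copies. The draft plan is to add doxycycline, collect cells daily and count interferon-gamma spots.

That plan would mostly time protein accumulation. Class II draws slowly on the stored protein, so induction can add days of lag, whichever reader I use. I need fully induced cells with their surface epitopes erased.

Class II is thought to withstand brief acid washes, but a long, cold one can abolish recognition and leave cells alive. I will give PBS-washed cells 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, neutralise with excess medium, wash repeatedly and reculture in doxycycline beside unstripped cells.

I will sample immediately, through day one and for several days. Each sample gets 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash, so it cannot recover on the plate. A peptide titration will show whether spot counts are below saturation.

My measure is (stripped − parent)/(unstripped − parent). Few epitopes have been tested this way, so I must see a starting value near zero, good viability, and stimulation by peptide-pulsed stripped cells before believing the curve.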